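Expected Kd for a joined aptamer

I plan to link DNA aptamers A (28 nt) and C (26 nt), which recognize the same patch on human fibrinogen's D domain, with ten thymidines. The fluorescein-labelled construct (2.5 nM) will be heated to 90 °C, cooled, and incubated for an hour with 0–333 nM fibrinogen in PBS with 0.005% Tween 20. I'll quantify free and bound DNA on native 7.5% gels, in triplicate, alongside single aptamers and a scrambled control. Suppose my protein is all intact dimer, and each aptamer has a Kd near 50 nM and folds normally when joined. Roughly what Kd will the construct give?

The main question is whether both aptamers can hold one fibrinogen molecule at once. Because they recognize the same patch, they compete on any one D domain, so the second aptamer would have to reach the other D domain. Fibrinogen is a rod about 45 nm long, with those domains at opposite ends. Ten thymidines span roughly 6 nm fully stretched, and the folded aptamers add only a few nanometres each. Even allowing for the position of the patch and some bending of the protein, you are short by tens of nanometres. The large avidity gain you might expect from a dimeric target is therefore unavailable.

What remains is a statistical advantage. The construct has two ways to make its first contact, so its association constant is approximately the sum of the two individual ones. That gives 1/Kd = 1/50 + 1/50, or 25 nM. Fibrinogen's two D domains give no further factor, because they already contribute to the single-aptamer values, provided you count protein the same way throughout.

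The spare aptamer could also capture a second fibrinogen. That is plausible towards the top of your titration and may give a slower band or material near the well. It is a separate binding event, however, and should not greatly tighten the first. Closed complexes containing two DNAs and two proteins could add some avidity, but are unlikely to dominate with only 2.5 nM DNA. Count all shifted species as bound.

I would expect a Kd of roughly 25 nM, about twofold tighter than either aptamer alone, with steric hindrance possibly pushing it back towards 50 nM. A construct with one aptamer scrambled would provide a good length-matched comparison. For substantially tighter binding, you would need either a spacer on the scale of fibrinogen itself or a partner aptamer that binds a separate, nearby patch.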